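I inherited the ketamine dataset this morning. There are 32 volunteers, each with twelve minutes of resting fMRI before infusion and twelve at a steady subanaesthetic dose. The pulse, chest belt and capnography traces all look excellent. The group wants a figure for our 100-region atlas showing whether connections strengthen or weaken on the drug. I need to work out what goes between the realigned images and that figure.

My instinct is to regress out those traces and correlate what remains. But ketamine alters circulation and can alter breathing and movement, and even excellent recordings miss some spatially structured artefact. Extra artefact shared between regions looks like stronger coupling. I could get mostly increases with physiological or tissue regression and mostly decreases after removing noise found by independent component analysis (ICA). The direction of my figure is at stake, so I need both.

1. I'll measure how much physiology and motion shifted.

2. I'll run spatial ICA on every run, classify components with FIX, and review maps, time courses and spectra from both states.

3. My main regression will contain the noise time courses, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2 together. The recordings stay because ICA misses global noise. Data and regressors get the same 0.01 Hz high-pass.

4. Keeping motion each time, I'll rerun with just physiology, just white matter and cerebrospinal fluid, and just ICA.

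5. Could the sheer number of regressors flip the answer? I'll scramble the Fourier phases of every ICA and physiological regressor until each has |r| < 0.1 with its source, then add them to the tissue model. If increases persist, count doesn't explain the flip. If the ICA pattern appears, I'll suspect nonspecific signal loss.

6. For each version, I'll test atanh(r_ketamine) − atanh(r_baseline) across volunteers, controlling the false discovery rate. I'll tabulate increases, decreases and overlap, because similar totals can hide different connections. Network dual regression, which tends to be steadier, will be my cross-check.

Changes that agree get called robust, and the others pipeline-dependent. Unless the drug's noise proves small, the figure will lead with the combined model and show the rest beside it. That is a judgement, as I have no ground truth and ICA may discard neural signal. My caption will say "BOLD connectivity" and name the clean-up.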